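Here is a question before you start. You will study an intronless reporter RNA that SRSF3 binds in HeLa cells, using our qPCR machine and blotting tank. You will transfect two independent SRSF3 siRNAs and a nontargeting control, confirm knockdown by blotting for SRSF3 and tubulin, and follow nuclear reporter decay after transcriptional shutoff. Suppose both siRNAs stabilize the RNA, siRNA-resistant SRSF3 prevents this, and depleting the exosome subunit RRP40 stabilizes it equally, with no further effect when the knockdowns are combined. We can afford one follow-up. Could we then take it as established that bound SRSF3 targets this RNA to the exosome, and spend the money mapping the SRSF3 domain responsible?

Your controls dispose of several alternatives. Two siRNAs plus rescue make off-target silencing very unlikely, and the nontargeting control covers transfection stress. Transcriptional inhibitors can redistribute RNA-binding proteins, so the absolute half-lives may be distorted, but every arm receives the same shutoff and the dependence on SRSF3 holds under those conditions.

Removing SRSF3 also removes an export adaptor, and slower export can look like slower decay in a nuclear fraction. However, if export and exosomal decay were separate exits, blocking both should retain more RNA than blocking either. Your double knockdown argues against that, provided the assay could still detect a longer half-life.

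The harder problem is that SRSF3 depletion changes the splicing, polyadenylation and export of many cellular transcripts. Your reporter has no introns, but the messages encoding exosome subunits and cofactors such as MTR4 do. If losing SRSF3 compromises any necessary component, nuclear decay could slow regardless of what sits on the reporter. Both siRNAs would then stabilize it, resistant SRSF3 would rescue, and RRP40 depletion would add nothing because the pathway was already disabled. That reproduces every result you describe, and blots for SRSF3 and tubulin would not reveal it. I do not know that this happens in your cells, but binding alone hardly excludes it, since SRSF3 binds so many RNAs.

Domain mapping would inherit the ambiguity, because deleting either the RNA recognition motif or the RS domain would also disrupt processing of those other transcripts. Changing the reporter leaves them alone. Direct targeting predicts that a reporter lacking SRSF3 sites will be stable in control cells and insensitive to SRSF3 knockdown, whereas an indirect effect predicts that it will still decay and still respond.

So direct targeting is not yet established, and you would risk mapping a domain that merely keeps the decay machinery working. Spend the follow-up comparing wild-type and binding-site mutant reporters, with and without SRSF3 knockdown, and confirm by immunoprecipitation and qPCR that the mutations abolish binding.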